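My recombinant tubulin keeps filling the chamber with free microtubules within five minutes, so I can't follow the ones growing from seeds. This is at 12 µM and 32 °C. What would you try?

I would lower the tubulin concentration first. Recombinant tubulin can nucleate much more readily than brain tubulin, depending on isotype, so 12 µM may simply be too high. Try 4, 6 and 8 µM at 32 °C and use the highest that gives seeded growth with a clear background. If it is a hydrolysis-deficient mutant, start around 0.5–2 µM, because its nuclei rarely fall apart.

If free microtubules persist, suspect aggregates or oligomers acting as nuclei. Thaw the tubulin quickly, leave it on ice for 10 minutes, and spin at about 100,000 g for 10 minutes at 4 °C. Remeasure the concentration and keep the mix cold until just before loading. Also check for glycerol carried over from storage, DMSO or PEG, which all promote nucleation, and omit them or exchange into fresh BRB80.

The other possibility is loose seed fragments, which a chamber without seeds will quickly distinguish. If it stays clear, wash your seeded chambers with five to ten volumes of warm buffer before adding tubulin. If it fills, compare spun and unspun tubulin.

If no concentration separates seeded growth from nucleation, drop to 28–30 °C and leave out any methylcellulose, which pushes free filaments into the TIRF field. You can also image in short runs, flushing with fresh mix between them.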